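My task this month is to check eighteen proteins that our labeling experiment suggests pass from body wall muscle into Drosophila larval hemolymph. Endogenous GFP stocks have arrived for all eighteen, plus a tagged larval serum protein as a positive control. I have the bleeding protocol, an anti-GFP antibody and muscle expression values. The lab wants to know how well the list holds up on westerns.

That serum protein is too easy a test. Ordinary fusions can misfold, lose GFP or sink into background, and I might miss half or more of the real ones. The figure is poorly pinned down, so I need to measure it here.

I will order eight similarly tagged, established hemolymph proteins spanning my candidates' abundance, size and processing. They get the same treatment as the candidates, with untagged and intracellular GFP larvae alongside. A detection means a repeatable band at the fusion size, absent from untagged larvae and above leakage.

If k controls show, sensitivity is s = k/8, blanks included, and the miss rate is 1 − s. I will give a 95% Wilson interval, or troubleshoot if none shows.

My yardstick is then 18 × s. Should half the panel appear, nine candidate bands would fit an excellent list. Far fewer would suggest false hits or easier controls. Either way, blanks stay inconclusive, even for highly expressed genes. Whether expression tracks detection is something I will check by Mann–Whitney test.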